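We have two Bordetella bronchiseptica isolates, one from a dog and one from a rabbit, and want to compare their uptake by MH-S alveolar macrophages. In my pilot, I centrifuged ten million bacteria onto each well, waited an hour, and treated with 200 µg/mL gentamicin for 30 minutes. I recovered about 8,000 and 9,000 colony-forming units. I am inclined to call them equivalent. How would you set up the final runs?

Those totals could conceal a real difference. If 7,000 in each came from surviving surface bacteria, the internal counts would differ twofold, and that background requires less than 0.1% of your inoculum to escape killing.

1. Provisionally raise gentamicin to 1 mg/mL, using 20 µL of 50 mg/mL stock per mL of final volume, for 30 minutes at 37 °C.
2. Evidence for that dose is narrow, so challenge each isolate's full inoculum in cell-free medium with twofold steps from 0.25 to 2 mg/mL for the same time. Remove the drug and plate it all. Use the lowest dose that reproducibly eliminates both isolates.
3. Skip centrifugation and infect for an hour at roughly 100 bacteria per cell. Dying macrophages let gentamicin in, making a more toxic isolate seem poorly engulfed.
4. Assay the medium for lactate dehydrogenase after treatment. Readings above uninfected controls call for a lighter or shorter infection.
5. Rinse, lyse using 0.5% Triton X-100, plate, and calculate 100 × recovered / input. Check any difference by imaging internal and attached bacteria separately.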